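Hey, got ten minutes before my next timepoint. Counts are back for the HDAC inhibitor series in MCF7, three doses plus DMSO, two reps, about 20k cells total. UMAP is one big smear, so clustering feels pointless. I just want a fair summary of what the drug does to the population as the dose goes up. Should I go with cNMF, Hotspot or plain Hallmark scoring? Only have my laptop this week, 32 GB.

Go with cNMF. It suits a smear, because each cell gets a mixture of programs whose usage you can follow across doses, and 20,000 cells will fit comfortably in 32 GB. Hallmark alone can miss much of what an HDAC inhibitor derepresses, so use it to help name the programs. Hotspot is a good fallback if the factors prove unstable.

Run all eight samples together on QC-filtered raw counts, with 2,000 variable genes and no integration across doses. Try K from 5 to 12 with 20 restarts, choose from the stability and error plot, then rerun that K with 100.

For the summary, plot each program's usage distribution by dose, keeping the replicates separate, and report the mean and the fraction of cells above the DMSO 95th percentile. The distributions show whether all cells shift or just a subset responds. With two reps, rely on effect sizes and agreement rather than per-cell P values.

Expect proliferation and estrogen response to fall and CDKN1A to rise. Before naming any program, check that it isn't just tracking UMI count or mitochondrial fraction, especially at the top dose. If one passes and rises with dose but has no enrichment and weak coexpression, it might reflect different cells derepressing different genes. Before dropping it or calling it a state, check whether its top cells are less alike than those of coherent programs and factors from shuffled data.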